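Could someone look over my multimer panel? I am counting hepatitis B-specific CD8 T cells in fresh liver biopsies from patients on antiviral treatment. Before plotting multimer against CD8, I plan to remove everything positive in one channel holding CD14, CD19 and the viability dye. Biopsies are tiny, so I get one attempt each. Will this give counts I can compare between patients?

Best answer: Take CD14 out of that mixture and record it separately. Real hepatic CD8 T cells can display CD14, probably transferred from myeloid cells, and hepatitis B-specific cells may do so about twice as often as the rest. You would discard an unequal share of each patient's target cells, including potent cytokine producers.

Gate live, CD19-negative lymphocyte singlets, then CD3, CD8 and multimer. Count them all, then score CD14 against a fluorescence-minus-one control. Findings vary between labs, so let that percentage tell you what exclusion would cost in your biopsies.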